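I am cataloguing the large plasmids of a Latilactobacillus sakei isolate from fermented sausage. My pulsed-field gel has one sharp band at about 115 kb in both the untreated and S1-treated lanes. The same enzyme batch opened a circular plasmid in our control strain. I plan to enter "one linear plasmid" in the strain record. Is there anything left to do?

Enter "at least one plasmid, possibly linear" for now. Even with working S1, a similarly sized circle could sit in the untreated well and join your band once opened. Sequence the isolate, design a specific probe per candidate replicon, and blot both lanes, wells included. A retained circle's signal shifts from well to band, while the visible plasmid's stays put. Since some circles also band untreated, cut each plasmid once, far from any putative ends. One full-length fragment indicates a circle, and two shorter fragments indicate a linear plasmid.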